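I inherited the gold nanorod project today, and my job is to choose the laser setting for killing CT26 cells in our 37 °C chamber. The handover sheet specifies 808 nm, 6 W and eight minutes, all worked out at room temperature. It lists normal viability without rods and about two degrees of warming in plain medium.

First I need a fresh power series on rod-free cells inside the chamber, starting at one tenth: 0.6, 1.2, 1.8, 2.4 and 3 W, alongside equally warmed dark wells. I'll read viability and counts the next day and stay below the first drop.

I expect 6 W to do harm, since a warm start can cut tolerance three- to fivefold. Calculating thermal dose at 39 °C would falsely reassure me if the monolayer runs hotter than the medium. That factor is only loosely established, so my own plates must settle the setting.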